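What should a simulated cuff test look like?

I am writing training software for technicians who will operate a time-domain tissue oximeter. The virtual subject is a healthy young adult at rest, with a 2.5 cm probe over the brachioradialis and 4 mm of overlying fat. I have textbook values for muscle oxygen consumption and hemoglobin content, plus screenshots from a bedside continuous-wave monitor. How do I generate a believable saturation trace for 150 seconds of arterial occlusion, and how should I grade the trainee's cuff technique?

Take your downward slope from time-domain measurements with a matching probe and muscle. For your virtual subject, that means about 4 percentage points per minute.

Either of your current sources could make the trace two to three times too steep. Some bedside continuous-wave monitors lose roughly 11 points per minute on a resting forearm, and a consumption calculation ignores how the device turns light from mixed tissues into one number. Resist steepening the curve on the grounds that time-domain systems can see deeper. Their bulk fits still include skin and fat, while continuous-wave readings depend on assumed scattering. Either could contribute to the gap, but its cause is unsettled, as is which reading is more accurate.

Build the simulation this way:

1. Set the baseline near 70%.

2. During inflation, use StO2 = 70 − r × t, with t in minutes and r = 4. Your 150 seconds then ends near 60%, assuming the early slope continues. Vary r from 3 to 5 for typical subjects, and allow some outside that range.

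3. After release, raise the signal by about 1 point per second, then let it overshoot and settle.

4. Grade the cuff by whether the finger pulse disappears. Requiring a steep fall would train people to reject good occlusions.

5. Label the preset with its instrument, spacing, muscle and fat thickness. Other monitors, sites or exercise need separate reference traces, since shifting a curve by a constant cannot correct its slope.

6. Check the preset against a few real recordings from the trainees' device. Fit the first minute of the fall, and the rise from release to the baseline crossing.

That last check matters because the evidence behind these defaults is narrow, and another time-domain design may behave differently.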